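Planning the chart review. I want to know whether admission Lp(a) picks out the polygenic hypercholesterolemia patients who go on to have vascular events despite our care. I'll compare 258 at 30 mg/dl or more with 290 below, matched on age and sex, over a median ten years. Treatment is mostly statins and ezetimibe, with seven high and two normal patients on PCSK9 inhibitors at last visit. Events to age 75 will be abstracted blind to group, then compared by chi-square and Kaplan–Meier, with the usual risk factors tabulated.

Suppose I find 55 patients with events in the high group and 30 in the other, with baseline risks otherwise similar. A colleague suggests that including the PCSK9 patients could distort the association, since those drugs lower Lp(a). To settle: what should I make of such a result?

I'll start with the size of the difference. Events in 55 of 258 patients against 30 of 290 give 21.3% against 10.3%, a risk ratio of about 2.1 with a rough 95% interval of 1.4 to 3.1. Chi-square is about 12.5, so p is below 0.001.

Could the PCSK9 inhibitors account for that? They lower Lp(a) by roughly a quarter, but the groups are defined at admission, so later treatment cannot reclassify anyone. They also prevent events, and their greater use in the high group would tend to narrow the gap slightly. They may have been prescribed because of an event, so I'll try the least favourable exclusion, in which all seven treated high patients had events and neither treated control did. That leaves 48 of 251 against 30 of 288, a ratio of about 1.8 that remains clearly significant. Nine patients are too few to change the conclusion.

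I also wonder about unequal follow-up, which chi-square ignores. It would need to be very lopsided to produce a doubling, which seems unlikely in age-matched patients from the same service, and Kaplan–Meier accounts for it.

I would take the result as good evidence that admission Lp(a) of 30 mg/dl or more marks about twice the vascular risk despite your care, an excess of roughly 11 patients per 100 over this follow-up. Keep the PCSK9 patients in, since their treatment is part of that care, and report their exclusion as a sensitivity analysis for your colleague.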